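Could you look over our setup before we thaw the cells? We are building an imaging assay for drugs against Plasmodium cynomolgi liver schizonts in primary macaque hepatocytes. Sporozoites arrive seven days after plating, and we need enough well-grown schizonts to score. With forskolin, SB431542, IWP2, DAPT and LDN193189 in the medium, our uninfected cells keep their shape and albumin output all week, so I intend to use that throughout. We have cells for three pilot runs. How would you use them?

Use them to choose the medium from parasite measurements. Albumin tells you that the hepatocytes are differentiated, which does not predict how schizonts will grow. With P. falciparum in human cells, your five compounds together give no gain over B27 medium, and probably fewer, smaller schizonts, although three of them help separately. That evidence is limited and may not extend to your species, so check it as follows.

1. Make serum-free Williams' E plus B27 the reference. For falciparum, it delays the loss of permissiveness by about a week, whereas simply omitting serum does little.

2. Set up separate arms with 0.5 µM IWP2, 10 µM SB431542 and 5 µM DAPT, with solvent matched. Your working expectations are size, DNA content and MSP1 from IWP2, counts and MSP1 from SB431542, and counts and size from DAPT. Forskolin and LDN193189 have no established benefit. Include your full recipe as another arm.

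3. Begin treatment the day after plating, refresh daily, and restore each medium after the three-hour inoculation. Moving to conventional serum medium can erase the IWP2 benefit.

4. Image on days five and seven, because day three is too early for size differences. Score counts, HSP70 area, DAPI and MSP1 separately, keeping small dormant forms out of the schizont data. Count host nuclei to detect cell loss.

5. Measure about 100 schizonts per well and compare medians across the three independent runs. Within a run, all arms must share a donor and sporozoite batch.

6. If IWP2 helps, check Wnt dependence with 3 µM CHIR99021. This activator should reduce day-five size while leaving counts unchanged.

The decision rule matters most. Keep a mixture only if it beats both the reference and its best single ingredient on your endpoint. That also applies to any pair of winners you later combine, since their benefits may not survive mixing.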